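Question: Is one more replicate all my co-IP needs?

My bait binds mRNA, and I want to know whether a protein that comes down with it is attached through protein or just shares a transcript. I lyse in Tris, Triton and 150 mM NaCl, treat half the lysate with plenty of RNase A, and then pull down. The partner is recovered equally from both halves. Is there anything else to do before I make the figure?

Best answer: What stands out is that the enzyme only ever met your complexes at 150 mM NaCl. RNA inside a compact particle can survive there, even with 100 µg/mL RNase A. Add digests at 450 and 600 mM, which may loosen the packing, and give every condition its own enzyme-free control. Compare partner/bait within each pair, favoring the highest salt at which the control keeps the partner. Release by RNase there points to an RNA link. Persistence suggests a protein link without proving direct contact. These concentrations rest on limited evidence, so try intermediate ones if salt alone strips the partner.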